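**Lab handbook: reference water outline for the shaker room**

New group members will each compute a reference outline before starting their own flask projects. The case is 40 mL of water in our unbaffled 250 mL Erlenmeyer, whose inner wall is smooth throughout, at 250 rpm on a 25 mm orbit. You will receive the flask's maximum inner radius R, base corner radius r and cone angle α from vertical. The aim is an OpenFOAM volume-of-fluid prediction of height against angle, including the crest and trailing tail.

1. Draw the base arc through 90° + α, and start the cone at height r(1 + sin α) and radius R − r(1 − cos α). A plain quarter circle leaves a kink, which in this simulation depresses crest and tail, at worst by about 15 mm, and creates a false shoulder. The tangent join removes the shoulder and most of the height error.

2. Apply a rotating horizontal acceleration of 8.57 m/s² to reproduce the shaking.

3. Choose k-ω SST turbulence, because it matches measured power input. Use a 140 µm first wall layer.

4. Trace liquid fraction 0.5 at 50–1050 µm from the wall, every 200 µm. Move inward from any nearly flat trace, because that is film.

A new member might ask, "What makes the kink do that, and would the answer change step 1?"

The mechanism hasn't been pinned down. The corner may turn the flow, or the error may come from poor cells there or from sampling too close to the wall. The tangent join works whichever it is, so follow step 1 as written.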